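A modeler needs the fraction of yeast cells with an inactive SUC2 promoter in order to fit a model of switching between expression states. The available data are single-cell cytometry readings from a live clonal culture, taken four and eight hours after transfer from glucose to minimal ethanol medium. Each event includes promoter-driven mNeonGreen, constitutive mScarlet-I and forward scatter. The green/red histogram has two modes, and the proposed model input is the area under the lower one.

Fluorescence depends on both protein abundance and the fraction able to emit. Let a be promoter output and c be general expression capacity. Then

G ∝ a × c × f_green and R ∝ c × f_red,

where f ≈ 1 / (1 + 10^(pKa − pH)). Therefore,

G/R ∝ a × f_green/f_red.

Commonly quoted pKa values suggest that the fractions cancel. In yeast, however, the values are approximately 5.4 for mNeonGreen and 4.0 for mScarlet-I. The factor is thus near one at pH 7 and roughly one-third at pH 5. Because glucose withdrawal strongly acidifies only some cells, a single value of a can generate two modes. The magnitude is illustrative, so check constitutive versions of both proteins after the same shift.

To isolate a, we need a pH-tolerant numerator and denominator. Put mScarlet-I behind SUC2's promoter, revalidate induction, and approximate c by forward-scatter height in unbudded singlets:

red height / FSC-H ∝ a, approximately.

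Estimate the inactive fraction from this distribution. Otherwise, the fitted switching rates may describe acidification.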